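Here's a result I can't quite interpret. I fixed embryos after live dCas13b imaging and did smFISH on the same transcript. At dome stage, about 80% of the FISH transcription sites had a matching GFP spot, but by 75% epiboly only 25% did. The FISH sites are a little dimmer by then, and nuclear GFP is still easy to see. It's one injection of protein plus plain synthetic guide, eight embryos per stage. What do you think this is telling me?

You are most likely running out of functional guide. Plain synthetic RNA can decay substantially in the roughly four hours between dome and 75% epiboly, while the protein persists. Nuclear GFP therefore stays visible even when little of it can find the target. FISH shows that the gene is still being transcribed, so your late live counts underestimate activity.

Dimmer sites may contribute by slipping below your detection threshold, and the complex is also being shared among more nuclei. I'd separate these possibilities as follows:

- In your existing images, bin sites by FISH intensity and compare GFP detection between stages, treating each embryo as a replicate. If equally bright sites are missed later, labeling has declined. If the curves overlap, it's mainly sensitivity.
- Compare sites at similar depths, and keep the delay before fixation short, since cell movement and bursting can spoil matches.
- Next time, inject plain guide alongside one with 2′-O-methyl and phosphorothioate protection on about three nucleotides at the 5′ spacer end. Leave the 3′ repeat unmodified, because the protein must recognize it and changes there may interfere. With dPspCas13b, protecting the spacer end is generally enough to image through gastrulation. Test it at dome too, since it may improve contrast at both stages. A smaller drop between stages would support guide decay.

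If protection isn't enough, try twice as much guide or add two or three more guides against the transcript, before raising the protein and its background. Until then, use smFISH for the late counts.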